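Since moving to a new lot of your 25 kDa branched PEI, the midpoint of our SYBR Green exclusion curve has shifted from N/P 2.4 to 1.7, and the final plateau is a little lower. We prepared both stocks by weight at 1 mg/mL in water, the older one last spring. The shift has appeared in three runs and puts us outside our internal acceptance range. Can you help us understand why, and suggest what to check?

The likeliest cause is a difference between the two stocks, although a real lot difference is possible. Your shift would fit the older stock having about 30% less effective PEI. I'd check in this order:

1. Compare concentration and age. PEI is viscous and hygroscopic, so weighing is imprecise, and dilute stocks can lose activity in storage. Make fresh stocks of both lots from at least 100 mg each, in polypropylene, and run them beside the existing stocks with the same DNA and dye. If the fresh pair agree, the lot isn't responsible. A copper(II) assay at 285 nm will compare actual PEI content, even if no old material remains to weigh.
2. Match the pH. Unadjusted PEI is alkaline and can shift a weak buffer, changing its charge. Bring both to pH 7.0 to 7.4 with HCl before making up to volume.
3. If the shift survives matching concentration and pH, suspect molecular weight or branching. A persistently lower plateau would support this, since concentration alone only moves the curve sideways. Send us both lot numbers and your curves so we can compare the batch data.

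If the difference is real, test the new lot in your application at the usual N/P and about 30% lower, then set a lot-specific range if it passes. Freezing single-use aliquots will limit future drift.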